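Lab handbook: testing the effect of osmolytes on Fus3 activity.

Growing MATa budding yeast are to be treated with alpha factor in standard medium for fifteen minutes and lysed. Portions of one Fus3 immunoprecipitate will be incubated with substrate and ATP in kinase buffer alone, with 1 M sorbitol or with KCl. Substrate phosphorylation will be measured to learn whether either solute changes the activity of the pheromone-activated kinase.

1. Note when the osmolyte is added. Intact cells given 1 M sorbitol together with 10 µM alpha factor suffer about one-third mortality within two hours, so live assays default to 0.75 M KCl and need viability counts. Here sorbitol meets only isolated kinase, leaving no cells for it to kill.
2. Divide the immunoprecipitate equally, so that every reaction starts with the same material.
3. Keep sorbitol as planned and omit viability staining, because survival cannot differ between these tubes.
4. Compare phosphorylation with the buffer-only reaction as usual.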